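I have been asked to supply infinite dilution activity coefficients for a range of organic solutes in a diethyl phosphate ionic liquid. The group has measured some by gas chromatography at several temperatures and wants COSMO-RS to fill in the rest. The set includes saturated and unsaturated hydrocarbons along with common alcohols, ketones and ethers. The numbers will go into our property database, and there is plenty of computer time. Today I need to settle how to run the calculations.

What stands out is that hydrocarbons and oxygenated solutes share one table of absolute values. Spare computer time tempts me to use BP-TZVPD-FINE throughout, but with this anion it can put alkanes about ten times too high. Better quantum chemistry shifts the bias without reliably shrinking it, probably because the interaction model is the weak link.

My opening choice for the hydrocarbons is therefore BP-SVP-AM1. I expect it to fall short, though by less than BP-TZVP. I will save FINE for the alcohols, ketones and ethers.

Other groups have had mixed results, so our chromatography gets the final say. I will run all three levels, each with its own matching solute and ion files. If the ions are separate components, I will halve γ∞ unless the program already has. Then I will take the mean and root mean square of ln(predicted/measured) within each family and keep the level with the smallest root mean square.

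Measured entries stay as they are. Calculated hydrocarbon entries get a warning that twofold errors would be unsurprising.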